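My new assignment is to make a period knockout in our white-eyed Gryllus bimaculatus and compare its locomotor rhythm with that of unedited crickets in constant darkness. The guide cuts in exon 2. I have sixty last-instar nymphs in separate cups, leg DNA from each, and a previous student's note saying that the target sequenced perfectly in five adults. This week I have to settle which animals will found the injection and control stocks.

If I called this colony wild type from those reads, I could breed a knockout into my controls. This strain can carry a large period deletion whose transcripts lack exons 2–10. Carriers sequence cleanly because only the intact chromosome amplifies. Homozygotes give no target band, and in darkness they are arrhythmic or develop weak, long rhythms. The allele also offers my guide nothing to cut, and would make an edit opposite it look homozygous.

It is known from just one colony, and its frequency and heterozygous phenotype are unreported, so I must test ours, keeping both sexes unmated.

1. I will amplify exons 1, 2, and 3 and an unlinked control from everyone. Repeated loss of exons 2 and 3 while the others work counts as a possible genotype.

2. I will map any suspected deletion with amplicons along the gene, then sequence cDNA amplified between exons 1 and 16. Affected crickets will be housed separately as references.

3. Assuming autosomal inheritance and random mating, I will take q as the square root of the homozygote fraction and estimate carriers as 2q(1−q). Even one homozygote in sixty would suggest that roughly a fifth are carriers. Finding none would clear nobody.

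4. Above all, every founder must show two copies. I will run digital PCR for exon 2 against a single-copy autosomal gene, accepting ratios near 1 and rejecting those near 0.5. The assay needs validating here, ideally on offspring of a deletion homozygote. Alternatively, I could use a PCR across mapped breakpoints, or cross candidates to homozygotes and genotype n offspring. That cross misses a carrier with probability 0.5ⁿ, about 0.4% for eight.

5. I will breed cleared animals in single pairs and check offspring copy number and rhythms before merging families. After editing, I will call an animal homozygous only if it has two copies and both parents carried the edit.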